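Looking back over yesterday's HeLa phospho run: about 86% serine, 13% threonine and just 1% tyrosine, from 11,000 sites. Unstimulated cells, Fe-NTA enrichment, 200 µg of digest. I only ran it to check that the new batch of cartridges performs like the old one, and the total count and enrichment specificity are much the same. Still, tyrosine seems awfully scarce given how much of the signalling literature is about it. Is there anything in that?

No, that's just what unstimulated HeLa should give. The usual split is roughly 85 to 90% serine, 10 to 15% threonine and 1 to 2% tyrosine, so with count and specificity matching too, your new cartridges look fine.

Phosphotyrosine is scarce because tyrosine kinases are tightly controlled and the phosphatases remove it very quickly. Its prominence in the literature reflects its role in growth factor signalling and cancer, helped by good antibodies being available early.

If you ever want more than your hundred or so sites, use anti-phosphotyrosine antibody or SH2 superbinder enrichment on several milligrams of digest, with orthovanadate in the lysis buffer. About five minutes of EGF at 100 ng/mL makes a good positive control.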